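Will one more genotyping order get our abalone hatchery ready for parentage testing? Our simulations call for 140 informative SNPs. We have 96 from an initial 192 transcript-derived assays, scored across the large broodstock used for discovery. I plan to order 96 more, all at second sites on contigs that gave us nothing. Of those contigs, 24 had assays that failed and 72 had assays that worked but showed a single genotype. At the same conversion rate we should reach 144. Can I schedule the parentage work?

I would plan on falling short. Three-quarters of your order comes from contigs where a prediction has already proved monomorphic. Other sites there may depend on the same faulty reads or rare haplotype, so expect only about two-thirds of your original yield. The failed contigs should retain roughly the full yield if you avoid the old oligo positions, since failure tends to be specific to the site.

Your forecast becomes 96 + (24 × 1/2) + (72 × 1/3), or about 132 markers. Rerun the parentage simulations with that number, and with a lower one to allow for chance.

If you have untried contigs of comparable quality, keep the 24 failures and substitute untried ones for the other 72. That restores an expectation near 144, although you would still want spare assays. Otherwise, allow about three assays per extra marker from monomorphic contigs.

The two-thirds figure is not firmly established, and highly variable shellfish may suffer more repeat failures. Pilot each category, checking both assay success and polymorphism, before promising a date.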